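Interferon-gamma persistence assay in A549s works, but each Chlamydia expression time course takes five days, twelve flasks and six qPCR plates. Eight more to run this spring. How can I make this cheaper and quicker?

I'd move from flasks to multiwell plates and run the eight time courses in two or three overlapping batches. The biology fixes most of the five days, so the savings come from running in parallel and handling less.

A 12-well of A549s usually gives a few micrograms of RNA, ample for a 500 ng reverse transcription. Seed about 150,000 cells per well, with one plate per time point so that harvesting doesn't disturb the rest. Persistence depends on tryptophan depletion, so keep the medium volume per cell close to what works now, and use one lot each of serum and interferon. Compare plates with flasks once, checking for aberrant bodies, raised euo, reduced omcB and recovery with tryptophan.

Lyse in the well, freeze at minus 80, and extract each complete course together. If you normalise to chlamydial genomes, take DNA and RNA from the same lysate to save parallel cultures. Keep the DNase step and no-RT controls, since bacterial genes have no introns to design around.

For qPCR, 384-well plates with 5 to 10 µL reactions would turn six 96-well plates into two. Going from technical triplicates to duplicates, if they normally agree within about 0.3 cycles, could get you to one. With only a 96-well machine, 10 µL duplicates still cut six plates to about four. Keep all of a course's samples for each gene on one plate, and use your existing data to drop time points and genes that add nothing. Multiplexed probes are worth the setup only if the same few targets run throughout.

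Where courses are biological replicates, give them separate passages and infection days. Before starting, aliquot enough of one titred Chlamydia stock for the whole spring.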